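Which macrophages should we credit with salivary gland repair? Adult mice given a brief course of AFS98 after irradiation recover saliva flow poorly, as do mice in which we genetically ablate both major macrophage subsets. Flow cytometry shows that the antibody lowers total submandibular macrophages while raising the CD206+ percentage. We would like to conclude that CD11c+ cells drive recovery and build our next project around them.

Best answer: That conclusion requires your antibody regimen to spare CD206+ cells, which happens in some labs but not others. Their percentage also rises if both subsets shrink and CD11c+ cells shrink more.

Compare absolute numbers of each subset per gland against irradiated isotype controls, and verify them with IBA1 and CD163 staining in sections. If both fell, you cannot assign the defect to either. If CD206+ numbers held, the shared defect implicates CD11c+ cells, although the survivors may be altered and may still contribute.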